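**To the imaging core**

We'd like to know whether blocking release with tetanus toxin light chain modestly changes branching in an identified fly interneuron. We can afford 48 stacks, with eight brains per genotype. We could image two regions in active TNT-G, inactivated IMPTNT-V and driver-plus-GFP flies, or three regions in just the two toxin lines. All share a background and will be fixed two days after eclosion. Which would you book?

**Reply**

The schedules differ in whether your zero rests entirely on a group that has received a treatment of its own. Should that treatment push the same way as the real one, the shared part vanishes on subtraction, and nothing in the data reveals the loss. People testing proteins for red-cell damage meet this when plain buffer bursts more cells than buffer containing a harmless protein. Their blank is too high, and weak activity disappears beneath it.

With only the toxin lines, IMPTNT-V could do that to you. Equal counts might mean that neither construct changed the arbor or that both did, and you could abandon a real effect.

Please book the first schedule. IMPTNT-V can alter branching slightly and may not be completely inactive, so it's worth giving up a region to keep the GFP-only flies. Choose one dendritic and one terminal region, and analyse them separately. TNT-G against GFP-only gives the total change, IMPTNT-V against GFP-only gives the control's own shift, and TNT-G against IMPTNT-V gives the active toxin's additional effect. Put confidence intervals on all three.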